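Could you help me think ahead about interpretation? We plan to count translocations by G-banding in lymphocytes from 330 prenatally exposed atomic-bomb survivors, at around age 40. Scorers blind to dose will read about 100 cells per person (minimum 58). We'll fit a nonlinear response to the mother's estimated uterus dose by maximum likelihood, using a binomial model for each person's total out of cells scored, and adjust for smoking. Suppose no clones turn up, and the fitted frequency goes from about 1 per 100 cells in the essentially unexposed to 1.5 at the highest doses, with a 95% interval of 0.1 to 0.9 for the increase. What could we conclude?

You would have about 33,000 cells and roughly 350 to 450 translocations. One person's score says very little, since it will usually be zero, one or two, but pooling can reveal a modest difference. Blind scoring protects the comparison, smoking is accounted for, and the absence of clones means that descendants of a single damaged cell are not visibly inflating anyone's count.

One might question the binomial model, because a cell can carry several translocations and such counts are more naturally Poisson. That would matter if translocations were common enough to coincide often. At 1 to 1.5 per 100 cells, however, only about one cell in 10,000 to 20,000 would carry two by chance, which is a handful in the whole study. The binomial variance is smaller than the Poisson variance by just 1 to 1.5%, changing the interval's width by less than 1%. Your estimate and limits would be practically identical either way.

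The interval excludes zero, although it leaves the size of the effect fairly uncertain. It also describes what persists in blood four decades later, which need not equal the damage originally induced in the fetus.

You could conclude that the highest prenatal doses are associated with a small, statistically significant excess of translocations in adult lymphocytes. The best estimate is 0.5 extra per 100 cells, about 50% above background, with plausible values from 0.1 to 0.9.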